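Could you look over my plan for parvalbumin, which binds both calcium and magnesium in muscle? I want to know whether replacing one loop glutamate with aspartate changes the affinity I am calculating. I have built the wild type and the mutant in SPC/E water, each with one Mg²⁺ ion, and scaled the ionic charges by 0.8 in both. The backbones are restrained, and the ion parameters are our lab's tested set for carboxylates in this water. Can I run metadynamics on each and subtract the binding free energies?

Yes, you can. A common factor of 0.8 causes trouble when magnesium is ranked against calcium, because it can underbind calcium to carboxylates. Both of your boxes contain magnesium, which that factor describes acceptably, so keep the settings identical.

Run well-tempered metadynamics on each protein, biasing the distances to the carboxyl carbons and the ion's water coordination number. Magnesium sheds water slowly, so look for repeated binding and release before trusting the populations. Bulk coordination should be six, and contacts with oxygen should sit near 0.21 nm.

Reweight the trajectories and apply your usual volume and activity corrections. Use the same bound-state definition for both proteins, and check that moving the cutoff leaves the conclusion intact. Then take ΔΔG° = ΔG°(mutant) − ΔG°(wild type). A positive value means the substitution weakens magnesium binding.

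Since you restrain the backbones, repeat with a second conformation, as a slightly wider site can shift the answer by a few kJ/mol. Report the difference with its uncertainty as the mutation's predicted effect on magnesium affinity.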